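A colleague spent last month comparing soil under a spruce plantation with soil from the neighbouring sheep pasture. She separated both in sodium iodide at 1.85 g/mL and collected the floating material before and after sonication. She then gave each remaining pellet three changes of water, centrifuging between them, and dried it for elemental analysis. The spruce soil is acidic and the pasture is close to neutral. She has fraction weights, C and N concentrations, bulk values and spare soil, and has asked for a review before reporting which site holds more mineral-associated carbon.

The three changes of water put this comparison in doubt. Iodide solution leaves the soil full of sodium. As washing lowers the salt concentration and raises the pH, particles probably disperse and organic matter dissolves, beyond the reach of a centrifuge. She should expect to have discarded something like a tenth of total soil carbon. Acidic soil may lose less, which would favour the spruce site. That pattern rests on little evidence, so no fixed correction is safe.

I recommend repeating the separation on the spare soil.

1. Test the iodide powder to confirm that it is free of C and N, and arrange halogen trapping with the analyser's operator.
2. Keep to iodide for both sites, with sonication calibrated in it, since polytungstate divides carbon differently.
3. Rinse the light fractions as before. Draw as much liquid as possible off the final pellet, and do not wash it.
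4. Dry the pellet and any transfer water in a tared dish at about 50 °C until its mass is steady.
5. Record that mass, salt included. Grind the entire sample and keep it in a desiccator, as iodide takes up moisture.
6. Should carbonate be present, acid-fumigate weighed subsamples under a fume hood, because iodine may be released.
7. Multiply each measured concentration by its fraction mass and divide by the starting dry soil mass. Do not subtract the salt, as the measured concentration is already diluted by it.
8. Express the summed pools as a percentage of the bulk value for each element.

Carbon recovery should be around nine tenths or better. Nitrogen often falls well short with iodide whether or not it is washed, so its distribution needs cautious wording. The difference between her new and old heavy carbon pools will show what washing cost at each site.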